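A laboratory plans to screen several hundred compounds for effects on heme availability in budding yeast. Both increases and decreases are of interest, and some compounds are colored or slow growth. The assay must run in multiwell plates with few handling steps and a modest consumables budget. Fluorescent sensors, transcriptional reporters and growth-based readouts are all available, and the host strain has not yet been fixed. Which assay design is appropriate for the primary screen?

Use a ratiometric fluorescent sensor, cytosolic HS1-M7A, in an S288C derivative such as BY4741, in 96-well plates. That background's defective HAP1 keeps free heme high enough to partly occupy the sensor, so it can report changes in both directions. With functional Hap1, as in W303, M7A is often nearly empty and can miss decreases. The sensor needs no substrate or lysis. Its green/red ratio rises as heme falls and largely corrects for cell number, which matters when compounds slow growth.

1. Choose a drug-sensitized host, such as a pdr5Δ snq2Δ strain, to reduce efflux, and confirm its HAP1 genotype and baseline occupancy. If you need functional Hap1, pilot high-affinity HS1 for decreases and M7A for increases. Avoid ade2 strains, whose pigment interferes with fluorescence. Integrate the sensor if it remains bright enough, and freeze one large batch.
2. Pilot the controls, using 500 µM succinylacetone for decreased heme and a titration of 5-aminolevulinic acid or hemin for increased heme. Aim for a Z′ near 0.5 or better in each direction, and expect increases to need more optimization.
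3. Dispense early log-phase cells in low-fluorescence synthetic medium into black, clear-bottom plates, at 150 µL per well. Screen in duplicate at 10 to 20 µM, with DMSO at or below 1% and controls on every plate.
4. Read OD600, green (about 488/510 nm) and red (about 588/620 nm) immediately and after four to six hours of shaking at 30 °C. An instant ratio change suggests optical interference.
5. Run matching plates of sensor-free cells to subtract compound and cell fluorescence. This does not correct absorption by colored compounds, so retest those after washing or by flow cytometry.
6. Call hits beyond three robust standard deviations from the vehicle wells, flagging wells with poor growth or weak red signal.

Confirm hits with dose responses, a heme-insensitive sensor control to expose pH and optical effects, and a total heme assay. Check increases for peroxide generation or catalase inhibition, since peroxide mobilizes heme.

A Hap1-driven CYC1 reporter is a good secondary assay, and the best fallback if the sensor is too dim. It also responds to oxygen and carbon source, and needs a separate host with functional HAP1. Growth readouts are cheapest, but suit only a rescue screen, because general toxicity mimics heme depletion.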